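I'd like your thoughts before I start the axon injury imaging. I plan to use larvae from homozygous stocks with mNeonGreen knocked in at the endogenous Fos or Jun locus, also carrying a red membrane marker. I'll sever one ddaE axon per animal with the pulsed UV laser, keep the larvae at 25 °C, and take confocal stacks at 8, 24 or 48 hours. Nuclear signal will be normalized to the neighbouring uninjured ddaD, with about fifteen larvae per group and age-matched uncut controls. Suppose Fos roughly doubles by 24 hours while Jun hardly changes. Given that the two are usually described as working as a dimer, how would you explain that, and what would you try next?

If this result turned out to be wrong, I would first look at the denominator. The ddaD axon runs close to that of ddaE, and uncut animals cannot reveal collateral laser damage. A Jun rise in both neurons could then cancel out. But ddaD would need to respond almost as strongly as ddaE, which should also flatten the Fos ratio. Twofold Fos induction makes that unlikely, and I could check ddaD's continuity and raw intensity in the existing stacks.

I would next wonder about the tags, since cut and uncut animals share them. However, both genes are essential for development, so viable homozygous stocks argue strongly against serious loss of function. A subtle change in turnover remains possible, but it would have to selectively conceal Jun induction while preserving its developmental roles. I see no particular reason to expect that.

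I would therefore take the result as a real difference in nuclear abundance. Dimer partners need not rise together: Jun may already be plentiful, with Fos limiting, and JNK can activate existing Jun by phosphorylation. Drosophila Fos can also homodimerize or use other partners, so unchanged Jun says little about whether Jun is needed. Next I would knock down each in class I neurons, verify depletion using the tags, and measure regeneration and an injury reporter such as puckered. A requirement for both would favour Fos joining existing Jun, whereas a requirement for Fos alone would favour Jun-independent action. I would also block Wallenda/DLK or JNK to test what drives the Fos rise.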